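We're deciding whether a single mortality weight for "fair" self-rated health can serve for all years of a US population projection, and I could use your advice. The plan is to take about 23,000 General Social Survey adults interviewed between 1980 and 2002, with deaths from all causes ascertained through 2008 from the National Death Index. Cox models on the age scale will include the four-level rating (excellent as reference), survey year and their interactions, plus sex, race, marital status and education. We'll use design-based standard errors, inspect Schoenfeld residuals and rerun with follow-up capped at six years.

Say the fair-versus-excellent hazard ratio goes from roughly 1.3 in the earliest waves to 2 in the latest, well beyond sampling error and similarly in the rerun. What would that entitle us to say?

Picture someone who answers "fair" in 1980. Over the next 28 years she may recover or develop a new illness, so her answer gradually stops describing her. Someone interviewed in 2002 is observed only while her answer is fairly fresh. That difference could produce a rising hazard ratio by itself, but your six-year cap gives both answers the same time to go stale. Since the rise is similar in the rerun, unequal follow-up is not a convincing explanation.

Her death also has to be matched to the index, and identifiers may be poorer in some waves. However, missing a similar fraction of deaths in both rating groups barely moves their ratio. To turn 2 into 1.3, early linkage would have to capture roughly a third fewer of the deaths among fair raters than among excellent raters, which is implausibly selective.

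You would be entitled to say that, among the household adults the survey represents, fair relative to excellent health became more strongly associated with mortality between 1980 and 2002, given your covariates. A single weight would tend to overstate the relative risk early and understate it late, so use a weight that varies by period, carry its uncertainty forward and calibrate to overall death rates. The result does not identify the cause or show that absolute mortality rose among fair raters, since falling mortality among excellent raters also widens the ratio. Beyond 2002, treat a plateau and a continued rise as alternative scenarios.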